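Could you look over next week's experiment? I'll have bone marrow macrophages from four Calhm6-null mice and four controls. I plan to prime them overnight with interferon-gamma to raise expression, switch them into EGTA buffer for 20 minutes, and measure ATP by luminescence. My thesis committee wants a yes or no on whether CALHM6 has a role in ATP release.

Change the trigger to three hours of poly(I:C) plus LPS. Short chelation evokes release through CALHM1, but shows none that depends on mouse CALHM6, for reasons still unsettled. Priming induces the protein without rescuing that assay, so your plan would hand the committee a false no.

Use unprimed cells, since the longer assay is established in those and remains an open question after priming. Put 150,000 per well into 48-well plates in your normal calcium-containing medium. For every mouse, give some wells 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 at once, and give others only the ARL 67156, which protects ATP from degradation. Don't change the medium before collection.

Read the supernatants against nanomolar ATP standards in that medium. Work out each mouse's increase over its inhibitor-only wells, then subtract the null mean from the control mean. Run LDH as well, although it will catch only large differences in lysis.

Keep EGTA as a side arm if you like, but base your answer on the stimulated cultures.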